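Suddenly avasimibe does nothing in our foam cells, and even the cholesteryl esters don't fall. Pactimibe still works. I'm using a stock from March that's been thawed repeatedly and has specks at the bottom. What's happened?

Your avasimibe has most likely precipitated, so the cells are getting far less than you think. DMSO absorbs water each time it's opened, and repeated freezing and thawing encourages the drug to come out of solution. Degradation is possible too, but the fix is the same. Pactimibe still working tells you that the cells and ester assay are fine.

1. Make a new 10 mM stock from powder, about 5 mg/mL, in fresh anhydrous DMSO, and check that it's completely clear. Warming might redissolve the old one, but you couldn't trust its concentration.
2. Store tightly capped, single-use aliquots at −80°C, and bring each to room temperature before opening.
3. Dilute into warm medium with immediate mixing, keeping DMSO at about 0.1%. Avoid an intermediate dilution in PBS, where it can crash out, and keep serum or BSA constant because protein binding changes the free dose.
4. Test the new stock at 1, 3 and 10 µM, including your usual dose, alongside vehicle, pactimibe and the old stock. If esters fall with the new stock but not the old, that settles it.

If the new stock also fails, look for crystals in the wells under the microscope, and order a new lot of powder if there are none. Recheck any recent experiments that used the March tube, as the underdosing may have started before it failed outright.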